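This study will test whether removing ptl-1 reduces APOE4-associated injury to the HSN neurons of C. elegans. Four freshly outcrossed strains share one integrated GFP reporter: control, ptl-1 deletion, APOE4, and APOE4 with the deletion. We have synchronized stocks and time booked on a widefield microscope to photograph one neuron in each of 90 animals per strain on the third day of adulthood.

The primary outcome will be abnormal proximal axons divided by axons scored. Soma area and brightness are unsuitable because the deletion changes both without increasing internal hatching.

All imaging animals will receive FUdR from mid-to-late L4, avoiding distortion by larvae and loss of the sickest mothers. A blinded reader will accept a direct ventral route or an anterior run with one ventral right angle. An extra turn near 90°, an atypical segment near 45° or an anterior hook will count as abnormal regardless of continuity. Genotypes will be compared by chi-squared test, with traced length as supporting evidence.

Blebbing, beading and absent processes or cells will form a separate outcome because their occurrence varies. Dim GFP can mimic loss, so missing somas will require confirmation under Nomarski optics.

As path scoring has little independent support, each outcome must rank genotypes roughly as internal hatching does in untreated siblings, with deletion-only animals near control. L4 and day 1 images, together with soma positions, will test for a developmental origin. Shapes emerging later will be reported as age-related dysmorphia, which does not establish cell death.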